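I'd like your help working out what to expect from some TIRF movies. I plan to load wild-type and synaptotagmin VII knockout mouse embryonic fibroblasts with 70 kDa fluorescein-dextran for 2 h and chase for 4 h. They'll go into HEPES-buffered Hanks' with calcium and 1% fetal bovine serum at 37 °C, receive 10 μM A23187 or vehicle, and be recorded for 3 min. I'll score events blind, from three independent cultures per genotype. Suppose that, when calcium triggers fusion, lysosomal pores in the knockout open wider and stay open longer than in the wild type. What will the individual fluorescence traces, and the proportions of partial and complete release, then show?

Your traces will reflect both pH and dextran loss. Fluorescein is largely quenched in an acidic lysosome, and protons escape through a new pore much faster than 70 kDa dextran does. Fusion should therefore brighten the spot before it dims, helped by movement deeper into the evanescent field. Retained dextran can even leave a spot brighter than it was before fusion. This would only confuse scoring if you measured loss against the prefusion intensity, so use the peak and local background instead.

The ionophore deserves a thought because its large, sustained calcium rise could favour a different balance of release from a receptor signal. To erase your comparison, though, it would have to drive nearly all wild-type events to completion. Both genotypes receive the same stimulus, and your premise is that their pores differ under it. A dextran roughly 12 nm across is also bulky enough to be held back by a narrow or brief pore. The ionophore mainly limits how far you can generalise the absolute percentages.

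In the wild type, I would expect more events that flash, release a small puff and fall to a plateau, leaving a visible spot that may fade slowly as it reseals and reacidifies. In the knockout, more events should flash and then fall rapidly to background, with a spreading cloud and no residual spot. Wider pores speed efflux and longer openings let it finish, so the longer-lived pore should generally give a shorter-lived spot. The knockout will therefore show a higher proportion of complete release and a lower proportion of partial release, with less dye left after its partial events. The exact percentages can't be predicted from the premise, and vehicle should give few events in either genotype.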